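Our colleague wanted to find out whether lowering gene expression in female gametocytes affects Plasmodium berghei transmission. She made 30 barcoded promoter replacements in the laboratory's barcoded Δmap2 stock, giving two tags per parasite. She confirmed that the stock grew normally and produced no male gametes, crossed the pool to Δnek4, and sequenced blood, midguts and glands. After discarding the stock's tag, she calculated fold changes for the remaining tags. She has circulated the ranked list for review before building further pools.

Checking sterility and blood growth, then discarding the shared tag, is the customary approach, but it never tests whether the stock's mutation matters after fertilization. The discarded reads provide that test. In crosses to Δnek4, expect the Δmap2 tag to sit tightly at 50% in blood and to be lower and very variable in oocysts and gland sporozoites. Faulty sporozoite development is suspected. The evidence is slim and does not predict the size of the effect in a promoter library, so she should proceed as follows.

1. Restore the shared tag and compute B / (B + T) for every sample, where B is its count and T is the sum of the promoter tags.
2. Plot individual replicates by stage. If mosquito values sink below half or spread well beyond the blood values, change the stock. The present ranking is provisional.
3. Rebuild in Δhap2, and require a pilot to pass the same test before making more pools. Take blood from day 5 after transfection, once selection has cleared parasites without a promoter tag. Take midguts about 12 days and glands 21 days after feeding.
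4. Keep pools near 30 and use four replicates of about 50 mosquitoes, since each carries only around 20 oocysts. Limit mouse passages, and flag mutants starting under about 1%.
5. Compare each promoter tag's mosquito frequencies with its frequency in the fed blood. She was right to omit the shared tag from this denominator, but doing so cannot undo an interaction with Δmap2.
6. Include known transmission-defective controls and check their depletion. Grow the pool in wild-type parasites to expose interactions in blood, and retest hits as clones.

Her report should also explain that a stable tag may reflect rescue by the male's intact allele, and that oocyst DNA can accumulate even when no sporozoites form.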